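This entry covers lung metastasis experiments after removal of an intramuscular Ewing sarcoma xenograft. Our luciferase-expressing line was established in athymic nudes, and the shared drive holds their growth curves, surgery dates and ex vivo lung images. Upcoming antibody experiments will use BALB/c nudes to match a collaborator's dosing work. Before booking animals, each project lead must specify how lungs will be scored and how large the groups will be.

The usual shortcut is to discount the old luminescent fraction slightly. However, a new strain can develop metastases about as often while keeping them all too small to image.

1. **Specify histology as the primary endpoint.** Provisionally expect metastases in 50–60% of BALB/c nude controls, with almost no signal. Larger groups will not make lesions visible, and longer follow-up may not either.
2. **Pilot about ten untreated mice, preferably alongside athymic nudes.** Evidence is limited and laboratories disagree, so check locally.
3. **Resect at 0.8–1 cm³ in both strains.** Slower arrival at that volume warns of smaller deposits.
4. **Image, fix and section every lung.** Dark lungs may hold tumor. Record incidence, focus number and size separately on evenly spaced H&E levels, confirming uncertain foci with a human tumor marker.
5. **Recut negative blocks.** New foci mean that sampling must be denser.
6. **Calculate the share of histology-positive lungs that glowed.** If this sensitivity is poor and imaging is essential, retain athymic nudes.
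7. **Size groups on histological incidence.** Detecting 60% versus 20% needs about 23 evaluable mice each, at 80% power and two-sided 5% significance.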